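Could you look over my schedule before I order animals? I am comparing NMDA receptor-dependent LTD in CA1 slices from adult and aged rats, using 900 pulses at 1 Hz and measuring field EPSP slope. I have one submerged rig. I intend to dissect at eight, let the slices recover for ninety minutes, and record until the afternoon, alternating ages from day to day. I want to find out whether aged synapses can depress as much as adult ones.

The main change is to start your trains between one and three in the afternoon. Slices give stable responses long before they can fully express 1 Hz LTD. Expect almost none in the first three hours, and a slower rise in aged tissue. Around four hours, old slices may show half the adult depression or less, then nearly catch up by six. Identical schedules will not remove that effect.

1. Write down the dissection time and count everything from it.
2. Keep slices for five hours or more at 28–30°C in carbogenated solution containing, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. Keep calcium/magnesium above 1.5, since equal concentrations delay and weaken LTD.
3. Submerge each slice in that solution at 25–28°C. Let it settle for at least 10 minutes, then collect at least 10 minutes of baseline.
4. Begin the train at 5–7 hours, with times balanced between ages. Budget for about two slices a day.
5. Compute percentage LTD as 100 × (1 − slope 30–40 minutes after the train / baseline slope).
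6. Test the age-by-time interaction, nesting slices within rats, and check that 80 µM D-APV blocks the depression in your window.

Before the main series, pilot earlier and later trains and plot LTD against time for each age. Both curves must have leveled off in the window you adopt. These timings come from one laboratory's male rats and may not hold for juveniles, warmer baths, higher calcium or other protocols.

If you see an early deficit, try 100 µM D-serine on separate slices. Rescue would suggest weak co-agonist site activation. Leave it out of routine recordings, where it can push late aged LTD above adult levels.

Finally, waiting could mask a deficit that matters in life, so report 3–5 and 5–7 hours separately for any general claim about aging.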